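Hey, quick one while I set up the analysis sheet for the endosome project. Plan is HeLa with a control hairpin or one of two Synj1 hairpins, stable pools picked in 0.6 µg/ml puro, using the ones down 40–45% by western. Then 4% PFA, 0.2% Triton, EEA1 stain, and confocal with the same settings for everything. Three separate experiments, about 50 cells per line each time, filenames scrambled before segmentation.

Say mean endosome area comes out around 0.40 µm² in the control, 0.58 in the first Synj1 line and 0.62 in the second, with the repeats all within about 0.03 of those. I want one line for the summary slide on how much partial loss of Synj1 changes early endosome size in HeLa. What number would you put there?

Against 0.40 µm², the first hairpin gives a 45% increase and the second 55%. Those gaps of about 0.2 µm² are well beyond your 0.03 spread between repeats, and two hairpins agreeing makes an off-target effect unlikely. Optical blur could matter for objects this small, but your control endosomes are roughly 0.7 µm across, comfortably above the confocal limit, and blur would tend to understate the ratio a little. Just say "area" on the slide, since the equivalent change in diameter is only about 22%.

I'd put: "Partial Synj1 knockdown (40–45%) increases mean early endosome area by about 50% in HeLa cells (two hairpins, three experiments)."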